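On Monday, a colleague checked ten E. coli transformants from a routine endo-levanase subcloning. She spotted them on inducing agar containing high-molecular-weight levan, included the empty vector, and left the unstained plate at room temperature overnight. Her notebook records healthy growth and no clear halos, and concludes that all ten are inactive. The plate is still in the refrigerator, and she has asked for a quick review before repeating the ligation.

Calling these clones inactive could discard working constructs, because incomplete endo-levanase digestion can turn levan agar more turbid. A clear centre may take much more digestion, as with concentrated purified enzyme.

She should reinspect the plate and count either extra cloudiness or clearing as a provisional positive. She should then compare melted plugs from around the spots, remote agar and the vector control by thin-layer chromatography. An oligosaccharide ladder unique to the transformants' surroundings supports endo-activity. That check is essential, as experience with this appearance extends to only one enzyme and levan.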